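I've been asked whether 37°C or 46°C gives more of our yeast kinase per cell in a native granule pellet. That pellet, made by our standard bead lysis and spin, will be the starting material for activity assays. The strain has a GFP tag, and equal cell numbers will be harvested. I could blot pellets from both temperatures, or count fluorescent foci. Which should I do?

Unequal growth would be the obvious objection, but we are matching cell numbers. What catches my attention is that isolating a complex can cost it its looser members, much as formate hydrogenlyase purified under hydrogen loses a subunit, possibly through a weakened contact. Proteins in mild-heat foci can likewise miss the native pellet while Pab1 comes down, probably through lability. That misleads anyone who reads the pellet as recruitment inside cells.

My question, though, is the yield of the pellet itself. Any kinase that falls off is also unavailable for our assays, so the loss belongs in the answer. I'll use the blot, with no crosslinking. I'll prepare both pellets by the standard method, load equal cell equivalents, and choose the temperature that gives more kinase.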